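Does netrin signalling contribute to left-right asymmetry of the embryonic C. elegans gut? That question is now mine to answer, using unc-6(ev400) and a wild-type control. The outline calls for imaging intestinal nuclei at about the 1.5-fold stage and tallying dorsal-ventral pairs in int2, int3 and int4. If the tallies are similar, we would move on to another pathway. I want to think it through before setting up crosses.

Similar tallies wouldn't justify dropping netrin. An unc-6 ring can have a dorsal and a ventral nucleus while its outline shows defective rotation. There are no figures for that mismatch itself, but by membranes I should expect almost no mutant embryos to finish turning all three rings.

So my first cross brings in membrane mCherry. I'll keep embryos uncompressed and stage-matched at 393–441 minutes, remembering that muscles start moving around 409. Each gets one brightly illuminated confocal stack. In transverse projections, I'll ask whether the originally right cell is roughly centred under the dorsal midline and the left over the ventral. Most controls should pass in every ring.

Handedness is central to my question too. Roughly a third of mutants still rotate int2 fully, mostly counterclockwise from the front, and a tally would call those normal. I'll film other embryos at low intensity from before rotation, making sure I can follow each cell and that wild-type int2 consistently goes clockwise.

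I'll judge netrin's role from boundaries and direction, recorded in separate columns.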